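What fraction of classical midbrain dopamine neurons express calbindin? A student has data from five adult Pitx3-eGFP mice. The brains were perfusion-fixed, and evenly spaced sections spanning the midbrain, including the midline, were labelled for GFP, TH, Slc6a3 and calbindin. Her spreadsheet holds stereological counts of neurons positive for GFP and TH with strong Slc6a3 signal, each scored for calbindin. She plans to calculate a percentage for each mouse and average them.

Start from how a neuron reaches a dataset. Pitx3-eGFP labels classical dopamine neurons and a minority with little dopamine transporter (Dat, or Slc6a3), about half of which are non-dopaminergic. Among N labelled neurons, let that minority form a fraction t. If preparation recovers them with probability a, and the others with probability b, it yields atN and b(1−t)N cells. The observed Dat-low fraction is therefore

s = at/[at + b(1−t)].

Taking odds gives the relative recovery:

a/b = [s/(1−s)]/[t/(1−t)].

After adult dissociation and sorting, a can greatly exceed b, turning about a tenth into half or more, although that size is uncertain. A sorted dopamine sample thus needs a second identity marker and a comparison with tissue.

These neurons, however, were counted in fixed sections. No isolation step removed either group, so a = b and s estimates t directly. TH and Slc6a3 also established each counted cell's identity.

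The student should proceed as planned. She divides calbindin-positive neurons by all qualifying neurons in each mouse, then reports the mean and confidence interval across the five animals.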